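How long does a sample remain what you think it is?

Mouse blood left on ice for two hours can lose most of its plasma arginine while gaining another amino acid, ornithine. An enzyme probably continues converting one to the other, so an accurate assay gives a false picture of the animal.

Culture medium supplemented with the nutrient keto isoleucine can lose riboflavin, a vitamin, without any cells present. The mechanism is unknown. Anyone calculating from the recipe credits the cells with consuming the missing vitamin. In each case, an unnoticed change spoils a later inference.

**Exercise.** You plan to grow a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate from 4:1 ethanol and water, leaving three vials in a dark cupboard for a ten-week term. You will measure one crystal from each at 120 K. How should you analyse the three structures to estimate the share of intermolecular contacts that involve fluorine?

**Solution.** The calculation assumes that composition survives a long delay. Wherever reactive components stay together, the original species declines and its products accumulate. Here the vial corresponds to the blood tube, and the synthetic formula to the medium's recipe. Trusting it could mean counting contacts to fluorines that have gone, and three equally aged vials could agree on the error.

Specifically, this salt's CF₃ can turn into COOH during weeks in aqueous ethanol, although how often is unknown. Split, restrained fluorines can hide the change, so establish identity before modelling disorder.

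Compare each mother liquor and some washed crystals with the original solid by high-resolution negative electrospray mass spectrometry. Conversion lowers the mass by 23.998 Da. Next, calculate a difference map without the group's terminal atoms. CF₃ gives three peaks about 106° apart, or a ring, while carboxyl gives two about 123° apart around a planar carbon. Average fluorine contacts only across confirmed CF₃ structures, and report any acid as a separate compound.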